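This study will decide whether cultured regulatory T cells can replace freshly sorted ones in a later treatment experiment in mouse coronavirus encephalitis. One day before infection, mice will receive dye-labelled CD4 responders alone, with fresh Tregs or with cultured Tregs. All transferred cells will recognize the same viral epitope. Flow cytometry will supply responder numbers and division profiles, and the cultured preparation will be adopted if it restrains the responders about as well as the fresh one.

A ranking based on day 3 draining nodes could reject the working preparation and favour an inactive one. Tregs sharing the responders' epitope raise node counts and dye dilution that day, even as they lower spleen and brain counts. They lower node counts on day 4 and raise them on day 5, inhibiting division there on both days. The comparison will therefore span days and tissues.

1. Separate cohorts from all three arms will be harvested on days 3, 4 and 5 after infection. Each mouse will provide draining cervical nodes, spleen and brain.
2. Congenic markers will distinguish responders from host cells and transferred Tregs. The count per organ will be (responder events ÷ bead events) × beads added ÷ fraction of organ stained.
3. For each tissue and day, counts in each Treg arm will be expressed as a ratio to the responder-only arm, with a confidence interval. Brain comparisons will rest on day 5, since few responders arrive sooner.
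4. Dye profiles will be compared in node and spleen, without assigning generations beyond about nine divisions. No expansion index will be calculated where either undivided or divided cells are scarce.
5. Fewer, less-divided responders in both node and spleen will count as support for suppression on that day. A node surplus alongside deficits elsewhere suggests retention and will not count against a preparation.
6. Before samples are unblinded, we will fix the largest acceptable loss of effect relative to fresh Tregs for the spleen and brain counts.

We will adopt the cultured Tregs if their reductions in spleen counts across the series and in day 5 brain counts fall within that margin, and the node counts and dye profiles support suppression when read alongside them. Otherwise, the treatment experiment will use fresh Tregs.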